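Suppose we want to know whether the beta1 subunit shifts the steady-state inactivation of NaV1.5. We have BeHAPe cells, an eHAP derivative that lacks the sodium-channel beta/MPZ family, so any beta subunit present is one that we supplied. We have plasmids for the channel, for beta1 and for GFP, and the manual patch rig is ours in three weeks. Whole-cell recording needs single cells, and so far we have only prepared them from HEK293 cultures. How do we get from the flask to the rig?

Start with the medium, today. Fresh medium and trituration, our HEK293 habits, make BeHAPe membranes bleb, which can prevent gigaohm seals. So grow the cells to confluence, wait another week, and filter that conditioned medium. The day before recording, lift the transfected cells with Versene, then wash and resuspend them in conditioned medium. Pass them through a 10 µm mesh, barely pipetting, and plate sparsely in the same medium. Finish each dish within about 30 minutes in bath solution. The evidence is qualitative and the relief partial, so inspect membranes before patching.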